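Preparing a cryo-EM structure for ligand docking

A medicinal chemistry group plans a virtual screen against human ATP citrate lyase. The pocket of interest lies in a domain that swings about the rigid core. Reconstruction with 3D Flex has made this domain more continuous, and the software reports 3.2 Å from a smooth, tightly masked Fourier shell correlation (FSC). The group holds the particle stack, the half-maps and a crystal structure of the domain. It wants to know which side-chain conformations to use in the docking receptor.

Maps of this kind arise by learning how each particle is deformed and applying that one model to both half-sets. Noise can thereby become correlated, and a tight mask may remove the signs. Rotamers fitted to noise would then misdirect the entire screen.

Before preparing the receptor, produce a conventional gold-standard focused map from the same stack. Plot unmasked and identically masked FSCs for both sets of unfiltered halves, and compare local resolution and density at the pocket. Unmasked correlation that persists or returns toward Nyquist only in the flexible reconstruction suggests overfitting.

When this occurs, take no rotamers from that map. If the domain's resolution is clearly coarser than the onset, filter to that resolution and position the crystal structure with distance restraints. Refine the full enzyme against the conventional map with reference restraints, and dock against the crystallographic pocket or several plausible conformations. The effect on protein density is not well established, so this is a precaution.

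When the unmasked curve is clean and the density improves, build the pocket as far as local resolution allows.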